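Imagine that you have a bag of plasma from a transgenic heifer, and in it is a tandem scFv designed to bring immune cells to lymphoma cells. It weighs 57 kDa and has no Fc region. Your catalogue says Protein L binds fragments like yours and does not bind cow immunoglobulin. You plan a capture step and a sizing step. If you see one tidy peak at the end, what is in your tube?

You have your product, and you have cow protein too. Whatever the catalogue says, the captured material includes bovine IgG, complexes of albumin with the product, and kappa light chain. A species assigned to kappa runs near 50 kDa on a nonreducing gel and travels with your monomer through sizing. It is inside that tidy peak.

Now, which resin would you never choose to capture an scFv? Protein G, because there is no Fc for it to grip. That makes it just the thing for holding IgG while your molecule goes through.

So salt out the plasma at 50% saturated ammonium sulfate, leaving most albumin behind. Dissolve the pellet in phosphate-buffered saline, bind it to Protein L, elute with acid, neutralize, and exchange into phosphate-buffered saline at pH 7.2. Apply that to Protein G and keep what doesn't stick. Most of the IgG is now gone, and Superdex 200 will give you monomer with little albumin.

Count on some kappa chain remaining, and make Protein G a standard part of purifying a tandem scFv from cattle plasma.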